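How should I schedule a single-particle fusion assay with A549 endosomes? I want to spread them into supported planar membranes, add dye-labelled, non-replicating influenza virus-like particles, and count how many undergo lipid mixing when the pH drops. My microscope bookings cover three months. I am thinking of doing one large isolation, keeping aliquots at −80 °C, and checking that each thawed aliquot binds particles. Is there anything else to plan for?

Your endosomes will be frozen before they have to become a membrane, and your only check is binding. With HEK293T endosomes and Lassa pseudovirions, storage at −80 °C gives malformed membranes that dock particles normally yet no longer support lipid mixing. Whether A549 endosomes and influenza particles behave alike is not established, but your check would miss it if they did.

Refrigerate the isolation at 4 °C. HEK293T material lasts two weeks that way, losing roughly a quarter of its activity. Find your own window by inspecting the membranes and measuring the fraction of docked particles that fuse in an untreated control at every session.

To qualify frozen stocks, split one isolation between the freezer and refrigerator overnight. Make three membranes from each portion on the same day and use one particle batch. Reject the freezing method if only the frozen portion fuses poorly, and troubleshoot if neither fuses. If both are smooth and fuse equally, well above a neutral-pH control, confirm against fresh endosomes after three months of storage. For these bookings, schedule repeated fresh isolations.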